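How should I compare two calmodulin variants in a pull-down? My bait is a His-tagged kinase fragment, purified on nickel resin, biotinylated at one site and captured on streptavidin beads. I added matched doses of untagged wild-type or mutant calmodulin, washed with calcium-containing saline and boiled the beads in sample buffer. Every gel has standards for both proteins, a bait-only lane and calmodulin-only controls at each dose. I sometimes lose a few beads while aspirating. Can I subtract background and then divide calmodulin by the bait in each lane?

**Best answer:** A hasty rejection of that ratio, prompted by the His tag, would leave avoidable bead-loss noise in your result. Your calculation suits this experiment.

Division becomes misleading when prey affects how much bait stays on the beads. That can happen on nickel or cobalt resin, where stringent imidazole washes remove some His-tagged bait and bound prey may help retain it. The better binder then gets a larger denominator, which hides part of the mutant's defect.

Your bait, however, is held by biotin and streptavidin. The His tag served only for purification, and saline will leave the attachment intact whether calmodulin binds or not. Aspirated beads take both proteins with them, which is exactly the error a ratio corrects.

Convert each band to pmol against its own standards. Subtract the matching calmodulin-only background, divide by recovered bait, and then divide the mutant value by the wild-type value at the same dose. Your bait-only lanes provide a routine check, since they should agree with the other bait bands within scatter. Report the spread across independent repeats.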